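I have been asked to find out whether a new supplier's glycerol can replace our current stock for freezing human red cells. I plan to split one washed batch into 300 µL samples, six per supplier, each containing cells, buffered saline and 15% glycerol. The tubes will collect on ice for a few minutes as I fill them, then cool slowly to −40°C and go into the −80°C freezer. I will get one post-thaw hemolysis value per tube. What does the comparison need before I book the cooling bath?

My first thought is the wait on ice, because that can decide the result of a red cell freeze. With 110 mM of the ice recrystallization inhibitor β-PMP-Glc in 15% glycerol, freezing at once or after a brief cold hold throws away the additive's benefit. Such samples need a timed 5–10 minutes at room temperature.

My tubes, though, have glycerol as their only protectant. For small samples slowly frozen that way, cold or skipped incubation makes little difference. The ice bucket can stay, and the job runs as follows.

1. I will make both glycerol solutions in the same saline and mix each with cells to a final 15%, keeping the cell concentration equal so that only the supplier differs.
2. I will dispense the twelve samples onto ice and alternate the suppliers across the rack, so that neither gets a favored part of the bath.
3. I will nucleate ice at −5°C, hold for five minutes, cool at 1°C/min to −40°C and transfer the rack to −80°C.
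4. After equal storage times, I will thaw every tube at 37°C.
5. I will measure hematocrit and total hemoglobin in each mixed sample, then spin it and measure supernatant hemoglobin. Percent hemolysis is (100 − hematocrit in percent) × supernatant hemoglobin concentration ÷ total hemoglobin concentration.
6. I will calculate the difference between the suppliers' means and its confidence interval, and compare that with a tolerance chosen beforehand.

I should expect to lose about two thirds of the cells with our current stock. That is ordinary for these conditions and gives me no reason to change the handling. Glycerol results also vary, so both suppliers belong in the same run. I will book the bath and load the tubes from ice as planned.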